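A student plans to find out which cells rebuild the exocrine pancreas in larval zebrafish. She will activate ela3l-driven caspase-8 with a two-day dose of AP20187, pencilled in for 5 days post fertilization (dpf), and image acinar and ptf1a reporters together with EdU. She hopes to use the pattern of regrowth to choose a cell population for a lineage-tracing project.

**1. If EdU-positive acinar cells appeared soon after washout, would that point her to a progenitor?**

It would not. Treatment at 5–7 dpf leaves roughly a twentieth of the acinar tissue, so early regrowth could come from survivors or progenitors. She could end up tracing the wrong population.

**2. What change would make the regrowth more informative?**

She should give 5 µM AP20187 from 7 to 9 dpf. Virtually no acinar tissue remains, and very few proliferating acinar cells appear until about six days after washout. She can sample 0, 2, 4, 6 and 8 days after washout, with EdU for the preceding 48 hours, and judge the loss at days 2–4 against age-matched controls.

**3. Which cells should she then trace?**

A handful of ptf1a-positive, ela3l-negative cells persist in the pancreatic head. They are the likely source, although only lineage tracing can separate their contribution from that of rare acinar survivors. She should build her tracing project around those cells and ablate at 7–9 dpf.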